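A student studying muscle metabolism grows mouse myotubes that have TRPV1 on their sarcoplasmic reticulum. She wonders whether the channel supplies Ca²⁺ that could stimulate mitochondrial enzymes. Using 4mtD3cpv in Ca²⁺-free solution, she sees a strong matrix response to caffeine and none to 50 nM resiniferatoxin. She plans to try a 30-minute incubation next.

**Does the caffeine response make her negative result trustworthy?**

No. Caffeine releases Ca²⁺ abruptly, whereas a slow leak may lift matrix levels too slightly for this sensor.

**What should she change?**

She should first switch to the higher-affinity mito-R-GECO1, then titrate resiniferatoxin toward 10 µM, comparing baseline-normalized fluorescence with vehicle. These choices rest on another cell type, so she should also check store release and matrix pH.

**When should she look?**

She should image from just before addition through the next few minutes. After 30 minutes, an initial increase may have turned into a decrease.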